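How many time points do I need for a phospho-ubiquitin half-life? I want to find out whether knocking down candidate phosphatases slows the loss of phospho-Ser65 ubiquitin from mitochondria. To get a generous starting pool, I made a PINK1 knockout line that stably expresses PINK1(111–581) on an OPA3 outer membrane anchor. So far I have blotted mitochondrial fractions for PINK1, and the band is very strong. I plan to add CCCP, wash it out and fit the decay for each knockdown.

Best answer: Before choosing time points, find out whether you have anything to decay. Anchored PINK1 can be plentiful yet give no detectable phospho-ubiquitin, even in CCCP. Activation probably requires engagement with the TOM import complex, which your anchor bypasses, so you could end up fitting curves to background.

Build the assay on wild-type PINK1. If you need a fusion, put the HSP60 presequence on residues 111–581. Trim no further, because residues 111–135 form a predicted helix that supports activation by packing against the C-terminal extension.

Treat that line, your anchored line and a kinase-inactive D384A line with vehicle or 10 µM CCCP for three hours. Confirm OPA1 cleavage, then blot separately for PINK1, phospho-Ser228 PINK1 and phospho-Ser65 ubiquitin. Take a line with phospho-ubiquitin well above D384A into a pilot washout, and space your final samples around the decline you see.

Findings differ between labs, and anchored fusions have been reported to recruit Parkin, so let your own phosphorylation blot decide whether the existing line is usable.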